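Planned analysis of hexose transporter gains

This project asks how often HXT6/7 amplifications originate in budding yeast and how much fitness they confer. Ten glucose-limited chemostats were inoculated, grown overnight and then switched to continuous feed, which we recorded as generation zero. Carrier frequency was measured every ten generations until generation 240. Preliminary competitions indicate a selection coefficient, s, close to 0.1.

A sweep's slope mainly reveals s, whereas its timing carries the formation rate, so a model that mistimes growth can fit well with the wrong rate. For chemostats at this s, expect Wright–Fisher to overshoot about three- to fivefold, with misleading intervals, despite a matched effective size.

We will therefore simulate the vessels explicitly, including ancestors, carriers and rival beneficial mutants. Cells will divide at rS/(S + k), where r is maximum growth rate, S glucose and k half-saturation, and wash out at dilution rate D. Glucose will track inflow, outflow and consumption. Carriers will have r = r_ancestor × (1 + s/ln(2)). Divisions, washouts and mutations will be Poisson draws in short steps from inoculation, with generations of ln(2)/D counted from feed start.

Spline-flow posterior estimators, trained on independent sets of 30,000 simulations from log-uniform priors, will fit each replicate. We will vary the rivals' parameters and exclude late reversals that impair early fits.

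Because the bias is sparsely characterized, we will measure error and coverage for both models on chemostat simulations with known parameters. We will report the chemostat rate as model-dependent and use competitions to check s alone.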